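Anyone who gets one clean band on a denaturing blot would assume the antibody is specific. Yet I read that a Sigma-1 receptor antibody can give an extra top band on heavily loaded native blots, where complexes stay intact. Its source is unknown, but it persists without the receptor, and counting it exaggerates receptor clustering.

Zebrafish workers have a similar difficulty. Their macrophage reporter, mpeg1:mCherry, also lights up some neutrophils at larval tail wounds, so one immune cell gets credit for another's movements. The two cases share a pattern: exclusivity was established under one set of conditions and relied on under another.

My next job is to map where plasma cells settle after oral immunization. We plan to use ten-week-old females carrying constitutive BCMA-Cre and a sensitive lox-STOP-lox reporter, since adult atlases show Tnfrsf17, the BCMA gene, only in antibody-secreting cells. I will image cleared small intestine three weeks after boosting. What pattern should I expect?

The evidence covers adults, while the label accumulates over a lifetime. Whatever is marked during the unexamined interval will pass for the intended cell. The atlas is my denaturing blot, development is my native gel, and descendants of any early expressing cell are my neutrophils. My map would therefore err toward too many plasma cells in too many places.

The analogy can't tell me how many, but for this driver the answer is known. I should expect fluorescence essentially everywhere, including epithelium and muscle. The probable reason is a short burst of Tnfrsf17 transcription in 4- to 8-cell embryos, invisible in adults even with a faithful direct reporter.

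A second color rescues the fish counts, but here the first color would carry no information. I'll switch to a direct BCMA reporter and verify CD138 and TACI on the labeled cells. Before predicting any other Cre pattern, I'll read embryo transcriptomes stage by stage, continuing past implantation, and compare the first reporter litter with Cre-negative littermates.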